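A plankton ecologist would naturally assume that water sampled along shipping routes warms with the surrounding ocean. Yet sampled waters can appear to cool while their region warms, possibly because routes drift towards colder places. In general, a trend is trustworthy only if successive samples represent the same thing.

Exercise.

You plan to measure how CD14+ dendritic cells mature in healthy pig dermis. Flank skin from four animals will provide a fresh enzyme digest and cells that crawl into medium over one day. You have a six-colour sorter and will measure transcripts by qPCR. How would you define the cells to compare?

Solution. Digestion releases cells whether or not they can travel, whereas crawling favours the mobile, so the second measurement leans towards their traits. Cell types replace ocean locations here. If stationary macrophages share CD14, their absence will look like maturation silencing their genes.

This can happen in healthy human dermis, where CD14+CD1c− macrophages stay and CD14+CD1c+ dendritic cells leave. The remedy there is to sort the double positives from both preparations. Human reports are mixed, and pigs may need different markers, so test first. Compare fresh digest, emigrants and digested leftover dermis with antibodies validated for pigs. If only one CD14+ subset leaves, confirm that its identifying marker survives 24 hours in culture, then sort that subset from both sources.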